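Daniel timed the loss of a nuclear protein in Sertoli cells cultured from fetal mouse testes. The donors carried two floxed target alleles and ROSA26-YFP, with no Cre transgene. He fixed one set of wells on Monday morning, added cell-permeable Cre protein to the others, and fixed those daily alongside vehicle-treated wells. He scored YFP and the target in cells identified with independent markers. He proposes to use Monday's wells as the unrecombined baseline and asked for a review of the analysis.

Daniel's baseline is sound. The time to distrust a starting sample is when a transgene supplies Cre and its onset has been taken from the literature. AMH-Cre, for instance, is commonly dated to embryonic day (E) 14–15, yet it can turn on a ROSA26 reporter throughout the Sertoli population by E12.5, and the protein can be gone about a day later. A cited date sets only the latest possible onset, so users of that line need samples before E12.5. Labs report mixed results with it, and each should check its own colony.

These donors had no Cre transgene. The cells first met the enzyme when Daniel added it, after he had fixed the baseline wells. Collecting younger embryos would add nothing.

He should proceed as planned, counting time from Cre addition. For each day, he calculates the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without the protein, comparing staining with the vehicle wells. He can then report the sampling interval in which each change occurred.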